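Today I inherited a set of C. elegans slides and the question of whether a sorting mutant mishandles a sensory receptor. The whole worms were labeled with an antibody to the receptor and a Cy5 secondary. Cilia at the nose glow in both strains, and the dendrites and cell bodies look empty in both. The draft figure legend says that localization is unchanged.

I cannot support that legend yet. Cilia can collect receptor despite faulty transport, and a stain that misses the wild-type transit pool cannot show its depletion. I will amplify with a biotinylated secondary followed by avidin-biotin-peroxidase and fluorescent tyramide, finding conditions that reveal wild-type cell bodies before the reaction levels off. Both strains then get identical development, checked against receptor-null worms and omitted primary. Since this may not carry over to worms, I will run Cy5 alongside, using it for cilia and reporting only relative cytoplasmic differences from tyramide.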